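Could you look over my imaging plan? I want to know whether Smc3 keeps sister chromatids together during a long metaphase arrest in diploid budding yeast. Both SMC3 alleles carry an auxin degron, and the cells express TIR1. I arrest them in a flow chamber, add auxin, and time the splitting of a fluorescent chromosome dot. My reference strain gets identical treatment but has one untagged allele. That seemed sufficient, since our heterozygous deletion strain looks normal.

Change the reference before you film. The deletion heterozygote establishes cohesion entirely with protein that stays intact. Your reference establishes it with a mixture, and auxin then destroys some of the installed complexes. That can weaken cohesion despite the untagged allele, possibly because attachments need several intact complexes. Such a baseline could conceal around half of the effect.

Run these chambers:

1. Give the fully tagged TIR1 strain auxin to measure full loss.
2. Give fully tagged cells lacking TIR1 auxin. This is your negative control, because no Smc3 is targeted.
3. Give untagged TIR1 cells auxin to test toxicity.
4. Leave the deletion heterozygote untreated to test dosage.
5. Give tagged/+ cells auxin, with and without TIR1, to measure partial loss.

Confirm that dots are single before treatment and that the controls agree. Then compare splitting times in each depleted group with its own TIR1-free match.

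This caution comes from cohesin in fly oocytes, and results vary between laboratories. The last pair of chambers will tell you whether it applies to your yeast.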